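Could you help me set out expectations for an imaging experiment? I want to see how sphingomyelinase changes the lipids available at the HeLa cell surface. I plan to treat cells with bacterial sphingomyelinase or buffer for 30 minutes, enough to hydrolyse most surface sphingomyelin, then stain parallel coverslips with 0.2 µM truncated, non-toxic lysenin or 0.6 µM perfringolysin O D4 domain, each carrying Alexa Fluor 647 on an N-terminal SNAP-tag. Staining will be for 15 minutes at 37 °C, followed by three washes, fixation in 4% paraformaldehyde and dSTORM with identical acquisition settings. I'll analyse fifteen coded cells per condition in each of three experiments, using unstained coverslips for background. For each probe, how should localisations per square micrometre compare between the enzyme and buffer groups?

I start with what each probe needs in order to bind. Truncated lysenin recognises sphingomyelin, particularly in clusters, and loses its target when the enzyme removes the phosphocholine headgroup. D4 responds to accessible cholesterol, which is only part of the total. Sphingomyelin shields a substantial cholesterol pool, so hydrolysis should expose more D4 sites without adding any cholesterol. If no cholesterol were freed, I would expect lysenin to fall while D4 stayed level or declined.

Could the cells remove the freed cholesterol before I see it? Accessible cholesterol moves to the endoplasmic reticulum, and treatment plus staining allows 45 minutes for this. That probably trims the increase. To reverse it, though, transport would have to push accessibility below its starting level, whereas this transport is driven by the excess and slows as the excess disappears. With most surface sphingomyelin destroyed so recently, I expect some excess to remain.

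I also wonder whether the counts will follow binding. Each Alexa Fluor 647 molecule blinks repeatedly, and overlapping blinks get missed at high density. Repeated blinking largely cancels when I compare the same probe under the same conditions, while overlap would mainly compress the D4 increase. It would take severe crowding, evident in the raw frames, to hide it. Unstained coverslips won't capture nonspecific probe sticking, so I wouldn't interpret every remaining lysenin localisation as surviving sphingomyelin.

I therefore expect lysenin localisations per square micrometre to fall sharply towards background after enzyme treatment, and D4 localisations to rise above the buffer group, with the size of that rise less predictable. I would compare each probe only with its own control and read the pair as loss of surface sphingomyelin with increased cholesterol accessibility.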